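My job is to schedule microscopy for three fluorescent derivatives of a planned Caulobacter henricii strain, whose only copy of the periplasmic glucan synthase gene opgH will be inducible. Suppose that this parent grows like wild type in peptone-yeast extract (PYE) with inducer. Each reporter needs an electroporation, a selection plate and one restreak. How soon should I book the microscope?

Each addition sends a strain with an altered defence back through transformation and selection. Comfortable growth says little about surviving those, since they may demand reserves that routine culture never uses. Here, altered glucan production could leave the envelope vulnerable in dilute PYE. A timetable based on PYE might bring me to the microscope with no strains.

In C. crescentus, OpgH depletion strains and their reporter derivatives should be built in M2G minimal medium with inducer, however well they grow in PYE afterwards. The cause is probably osmotic, and I can only suspect that it extends to this species.

I'll check growth on M2G, then use it with inducer for recovery, selection and restreaking, with PYE duplicates as the test. Two platings at three to five days each, plus cultures and verification, mean a provisional booking two weeks after electroporation.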